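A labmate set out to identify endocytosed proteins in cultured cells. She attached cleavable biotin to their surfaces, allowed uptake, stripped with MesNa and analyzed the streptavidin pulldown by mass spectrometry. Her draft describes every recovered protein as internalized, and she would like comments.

Counting everything captured is customary, but it also counts surface label that survived stripping. Measure that residual fraction, r, in never-warmed, stripped cells, alongside your own uptake, f. Contamination equals r(1 − f)/[f + r(1 − f)]. If it matters, block cold, intact cells with 25–50 µg/mL free streptavidin for 30 minutes after stripping and quenching, and wash extensively before lysis. Subtract an identically handled, never-warmed control from every peptide. Outcomes vary between labs, so check that blocking removes surface staining and spares the internal signal.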